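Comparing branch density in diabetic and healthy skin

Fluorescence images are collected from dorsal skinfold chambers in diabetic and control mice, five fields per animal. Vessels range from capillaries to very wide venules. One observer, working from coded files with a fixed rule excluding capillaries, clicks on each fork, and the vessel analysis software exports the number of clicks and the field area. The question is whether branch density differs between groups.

Most investigators would divide counts by area and compare the groups, and that is correct here. Wide venules can greatly inflate branch counts when a model trained on other images, such as chick membrane and fundus photographs, traces them as meshes and marks forks repeatedly. These junctions were each identified by a person, and the software merely added them up, so that error cannot arise. Calculate forks per square millimeter, average the five fields for each mouse, and report the group difference with a confidence interval, treating each animal as one observation.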